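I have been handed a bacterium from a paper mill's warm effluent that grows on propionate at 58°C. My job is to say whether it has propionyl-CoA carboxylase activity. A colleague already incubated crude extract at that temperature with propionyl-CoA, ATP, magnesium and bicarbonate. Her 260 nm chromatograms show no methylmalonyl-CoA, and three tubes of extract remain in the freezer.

Writing "no activity" now could mistake a short-lived product for an absent enzyme. At 58°C, the extract may split methylmalonyl-CoA almost as soon as it forms, leaving an acid her detector cannot see. That requires no onward metabolism, so succinate could be missing too.

I'll go after methylmalonate itself. I'll rerun with [¹³C]bicarbonate, sample at 0, 5 and 10 minutes, dry without hot acid, and derivatize with MTBSTFA for GC-MS. At methylmalonate's retention time, I want m/z 290 climbing above its natural share of 289, and only when ATP and propionyl-CoA are both present.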